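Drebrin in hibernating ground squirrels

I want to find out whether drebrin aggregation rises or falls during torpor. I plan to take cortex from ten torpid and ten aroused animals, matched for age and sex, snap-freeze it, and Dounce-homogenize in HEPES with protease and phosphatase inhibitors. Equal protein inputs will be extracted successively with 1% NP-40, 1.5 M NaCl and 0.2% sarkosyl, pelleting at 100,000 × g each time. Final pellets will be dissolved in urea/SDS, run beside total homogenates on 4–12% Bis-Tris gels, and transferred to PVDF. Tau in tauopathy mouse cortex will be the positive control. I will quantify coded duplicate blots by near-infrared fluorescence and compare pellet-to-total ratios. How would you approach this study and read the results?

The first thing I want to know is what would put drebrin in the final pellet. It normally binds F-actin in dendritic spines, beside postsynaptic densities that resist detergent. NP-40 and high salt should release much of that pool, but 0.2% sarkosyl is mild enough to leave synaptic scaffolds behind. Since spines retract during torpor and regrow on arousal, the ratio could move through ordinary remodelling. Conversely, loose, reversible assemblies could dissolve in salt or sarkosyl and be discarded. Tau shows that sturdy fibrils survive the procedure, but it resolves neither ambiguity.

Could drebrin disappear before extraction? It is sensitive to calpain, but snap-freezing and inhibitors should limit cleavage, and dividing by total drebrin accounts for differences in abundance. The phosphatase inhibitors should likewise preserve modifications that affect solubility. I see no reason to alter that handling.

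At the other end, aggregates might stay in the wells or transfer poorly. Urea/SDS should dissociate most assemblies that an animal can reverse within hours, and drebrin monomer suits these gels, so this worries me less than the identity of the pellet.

Can aggregation be read at all while the scaffold remains in that pellet? In healthy cortex, aggregates are probably scarce beside the normally bound pool. If torpor releases much of the bound drebrin while a little more aggregates, the ratio would fall even though aggregation had risen. Measuring actin alongside would reveal carryover but could not correct for it, because drebrin can leave filaments that still sediment. I therefore need to remove the bound pool physically, and show that doing so spares real aggregates.

I would add a stringent preparation from each homogenate, using cold Triton extraction, dense sucrose washes, an overnight incubation in 1 M NaCl with DNase, and two washes in 0.5% sarkosyl. Before using the study samples, I would adjust it on pilot tissue until actin is undetectable in the pellet while aggregated tau from the tauopathy cortex remains. Fragile assemblies may be lost, so the conclusion will apply to resistant aggregates. I would judge aggregation from drebrin in that validated pellet. A fall in the original mild pellet would mean only a possible loss of cytoskeleton-bound drebrin, with aggregation free to have moved either way.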